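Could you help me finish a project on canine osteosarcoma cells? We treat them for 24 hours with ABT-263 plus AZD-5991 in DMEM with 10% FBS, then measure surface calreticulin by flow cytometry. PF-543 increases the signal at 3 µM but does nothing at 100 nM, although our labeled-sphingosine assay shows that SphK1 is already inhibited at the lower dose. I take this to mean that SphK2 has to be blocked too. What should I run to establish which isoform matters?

First, repeat the experiment in 5% delipidated FBS, with 100 nM PF-543 as your main comparison. Ordinary serum supplies sphingosine-1-phosphate (S1P), the product of both kinases. It activates surface receptors and can enter cells, so your cultures may still receive S1P while SphK1 is fully blocked. Your activity assay cannot exclude this, and neither could a test for drug binding to serum.

1. Plate in complete medium for 24 hours. Rinse, then give every treatment in delipidated medium. Run 5% ordinary FBS alongside, ideally from the same lot.
2. Find a submaximal stimulus in each medium, because lipid removal may sensitize cells. In delipidated serum, start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991 and adjust for your line.
3. Titrate PF-543 in both media, with and without the stimulus, co-treating for 20–24 hours. It engages SphK2 at roughly 1.25–2.5 µM in human cells, so regard 5 µM as nonselective.
4. Within each medium, divide the calreticulin signal with stimulus plus inhibitor by the signal with stimulus alone.
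5. Add albumin-bound S1P back to delipidated medium at the concentration you measure in your ordinary medium. If S1P causes masking, this should suppress any nanomolar effect.
6. Confirm the isoform by knockout or overexpression in delipidated serum, since ordinary serum could mask a knockout too. Avoid micromolar ABC294640 as a selective SphK2 control, because it also engages SphK1.

Enhancement at 100 nM supports SphK1 inhibition being sufficient under those conditions. If you still need micromolar doses after lipid removal, with SphK1 inhibition confirmed, favor SphK2 or an off-target effect. Your present data leave the isoform unassigned.

The evidence for masking is thin, and delipidation also removes other lipids and may change free drug levels, so keep the add-back. Nanomolar activity may also fail to carry over to S1P-rich conditions in a dog.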